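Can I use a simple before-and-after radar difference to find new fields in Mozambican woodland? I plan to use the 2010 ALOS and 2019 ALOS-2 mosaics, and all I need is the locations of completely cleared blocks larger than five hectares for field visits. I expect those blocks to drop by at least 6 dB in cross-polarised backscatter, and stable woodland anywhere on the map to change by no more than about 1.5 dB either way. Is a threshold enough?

Your expected clearing signal is four times the largest shift in stable woodland, measured in decibels, and that gap settles the matter. A simple threshold is enough.

Annual mosaics cause trouble when the change you want is about as small as their artefacts. They can carry stripes along satellite paths, and successive sensors can differ by about 1 dB over unchanged trees. Someone measuring gradual growth or partial thinning could mistake either for biomass change, even after moisture correction. That person should cross-calibrate, downweight anomalous years in multi-year composites, and check the result against plain averaging.

Your range for stable woodland covers the whole map, so it already includes the stripes and the sensor offset. They cannot carry an intact stand across a threshold placed well inside the gap. You can proceed as follows.

1. Put both cross-polarised mosaics on the same grid, and mask water, missing data and terrain affected by radar shadow or layover.
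2. Convert to linear power and average to one-hectare cells to reduce speckle. Retain the cells that were wooded in 2010.
3. Calculate change in decibels as 10 × log10(2019 power / 2010 power), so that losses are negative.
4. Mark cells that fall by more than 4 dB. That cutoff sits comfortably between your stable woodland and your complete clearings.
5. Join adjacent marked cells into patches, and keep those larger than five hectares.
6. Overlay the patches on optical imagery, as you would for any clearing map, and export their coordinates for the field team.

Label the product as a map of complete clearings between the two dates, since it does not measure the smaller gains and losses in the remaining woodland. For choosing places to visit, you have no need for composites or cross-calibration. Use the two mosaics and apply the threshold.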